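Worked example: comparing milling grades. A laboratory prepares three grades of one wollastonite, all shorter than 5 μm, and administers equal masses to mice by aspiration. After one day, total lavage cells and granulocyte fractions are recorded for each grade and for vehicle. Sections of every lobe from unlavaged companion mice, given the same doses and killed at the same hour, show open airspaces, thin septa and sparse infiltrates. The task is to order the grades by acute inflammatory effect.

Lavage counts can misorder materials when long fibres produce aggregates, thickening and congestion, which may prevent cells from washing out. Matched, unwashed tissue is the way to detect that circumstance. Here the fibres are short, and the companion sections reveal no severe lesions for the counts to have missed.

The standard calculation is therefore appropriate. For each mouse, multiply total recovered cells by the granulocyte fraction. Compare the grades with vehicle and with one another, then list them by group mean with confidence intervals, leaving indistinguishable grades tied. No further animals are needed.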